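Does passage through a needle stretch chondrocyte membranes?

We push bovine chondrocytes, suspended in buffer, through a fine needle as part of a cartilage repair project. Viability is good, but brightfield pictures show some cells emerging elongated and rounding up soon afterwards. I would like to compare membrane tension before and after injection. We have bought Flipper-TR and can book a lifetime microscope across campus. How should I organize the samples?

Stain first, then inject straight into fixative. If you carry living cells across campus, they may relax on the way and tell you that the needle did nothing. People often dismiss fixation because the probe responds reversibly and paraformaldehyde leaves most lipids mobile, but cells fixed while stretched can keep their longer lifetime.

1. Incubate the living suspension in 1 µM Flipper-TR at 37 °C for 40 minutes before filling the syringe.
2. Catch one portion directly in fixative. This is the step to get right, because any wait allows recovery. Also fix an uninjected portion and an injected portion left for ten minutes. Adjust that wait once you have a time course.
3. Alongside these, put stained cells in normal PBS (about 274 mOsm) and half-strength PBS (about 137 mOsm). Fix before the swelling subsides, ideally with fixative made in the matching buffer strength.
4. Treat all five samples with a final 4% paraformaldehyde for 15 minutes at room temperature, and wash twice.
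5. Let them settle on poly-L-lysine-coated coverslips and focus on the membrane at each cell's equator. Match the time since fixation across samples.
6. Fit each cell with I(t) = A1·exp(−t/τ1) + A2·exp(−t/τ2). Use whichever component contributes most photons, usually the longer. View the lifetime maps as well, since a response may be patchy.

Read the PBS controls first. The half-strength sample must come out higher. Otherwise, finding no needle effect tells you nothing, and you need faster fixation or a live setup. Then see whether the immediate sample is raised and the ten-minute sample is heading back down.

The evidence is limited to one cancer cell line, and the share of the live signal that survives is unknown, so your controls have to establish this for chondrocytes. Avoid staining after fixation, detergents, other fixatives and long storage, which are unvalidated. Describe an increase over identically fixed controls as consistent with higher tension, since lipid composition matters too, and do not convert it with a live calibration.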